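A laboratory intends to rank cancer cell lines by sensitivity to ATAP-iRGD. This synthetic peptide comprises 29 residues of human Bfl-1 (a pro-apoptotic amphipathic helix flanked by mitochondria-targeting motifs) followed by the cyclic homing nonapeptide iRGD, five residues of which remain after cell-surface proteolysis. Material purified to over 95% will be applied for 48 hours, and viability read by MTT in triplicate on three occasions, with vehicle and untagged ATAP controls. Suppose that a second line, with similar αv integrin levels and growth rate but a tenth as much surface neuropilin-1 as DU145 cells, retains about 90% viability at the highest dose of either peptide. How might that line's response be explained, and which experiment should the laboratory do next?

Your construct needs three steps to enter cells: binding to αv integrins, cleavage to expose the C-terminal CRGDK motif, and uptake through neuropilin-1. With ATAP attached upstream, that motif stays on the cargo. Assuming DU145 responds as expected, a tenfold shortage of neuropilin-1 could readily keep the second line below a lethal intracellular dose.

The lines differ in more than that receptor, though, and your untagged control doesn't cancel those differences. Untagged ATAP enters cells poorly, so survival with it says little about mitochondrial susceptibility. Could the second line simply resist apoptosis? That is possible, but ATAP permeabilizes mitochondrial membranes directly, with little dependence on Bax or Bak, so the usual Bcl-2 family defences are unlikely to give near-complete protection. The line might also cleave iRGD poorly, but nothing here points to that, and the shortfall would have to be severe, whereas you have already measured a large receptor deficit.

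The likeliest explanation is therefore poor neuropilin-1-dependent entry. Next, express neuropilin-1 in the second line to roughly DU145 surface levels, and repeat the dose response against empty-vector cells with both peptides, measuring internalized labelled peptide alongside viability. I would expect uptake and killing to rise for ATAP-iRGD only, while neuropilin-1 knockdown should protect DU145. If uptake stays low, examine cleavage. If uptake recovers without killing, deliver ATAP directly into the cytosol to separate endosomal trapping from intrinsic resistance.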